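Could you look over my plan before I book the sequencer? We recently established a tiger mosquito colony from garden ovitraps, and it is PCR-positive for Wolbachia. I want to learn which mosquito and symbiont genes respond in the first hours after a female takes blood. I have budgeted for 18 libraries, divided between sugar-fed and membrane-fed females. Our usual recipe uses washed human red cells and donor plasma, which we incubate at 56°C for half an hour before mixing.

Divide those libraries among three groups, adding one that receives unheated plasma. Your incubation disables components that normally keep working in the midgut. It can alter hundreds of mosquito genes and suppress an early Wolbachia response, so your current design could miss what you want to find.

1. Split each donor's plasma, heating half as usual and keeping half fresh or promptly frozen.
2. Combine each half 1:1 with the same washed cells. Note the anticoagulant, because EDTA inhibits complement, and run a hemolysis assay.
3. Offer both meals and sugar on the same day. At six hours, collect six pools of five abdomens per group, spreading donors equally across the blood groups.
4. Deplete ribosomal RNA, and express Wolbachia reads per million host-mapped reads.
5. Report every pairwise contrast with a confidence interval. Base statements about blood feeding on unheated versus sugar. Heated versus sugar describes your recipe, while unheated versus heated measures what the incubation does.

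Confirm symbiont changes with groEL RT-qPCR and DNA qPCR. Evidence across populations is lacking, so let your own data establish the effect size.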